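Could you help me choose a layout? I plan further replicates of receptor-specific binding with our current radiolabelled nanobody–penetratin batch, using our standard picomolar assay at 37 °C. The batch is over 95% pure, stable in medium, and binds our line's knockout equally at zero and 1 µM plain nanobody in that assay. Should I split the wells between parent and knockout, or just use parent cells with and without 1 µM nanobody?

Whenever you measure by blocking, ask whether anything besides the target responds, because that will end up in your difference. In dendrites, blocking one calcium channel type can broaden the voltage spike and let extra calcium through others, hiding its real contribution.

With penetratin conjugates, the corresponding danger is that plain nanobody can reduce receptor-independent binding too. That inflates apparent specificity, and you would need to deduct the drop on receptor-negative cells.

For that error to arise, however, the background must respond to the blocker. Yours doesn't, with this batch, this dose and a matched knockout, so the deduction is zero. Take your second option. Put the wells into parent cells, with and without nanobody, and calculate total minus blocked as usual.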